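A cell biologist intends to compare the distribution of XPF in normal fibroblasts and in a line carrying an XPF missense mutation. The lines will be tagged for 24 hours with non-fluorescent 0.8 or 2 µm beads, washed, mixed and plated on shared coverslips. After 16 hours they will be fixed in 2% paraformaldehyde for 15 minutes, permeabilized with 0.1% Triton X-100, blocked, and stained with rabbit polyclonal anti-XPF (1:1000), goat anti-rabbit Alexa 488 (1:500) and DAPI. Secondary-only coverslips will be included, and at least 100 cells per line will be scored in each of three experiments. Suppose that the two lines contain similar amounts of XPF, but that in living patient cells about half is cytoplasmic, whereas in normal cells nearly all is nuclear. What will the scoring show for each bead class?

Cells carrying the beads assigned to the normal line will show predominantly nuclear XPF, overlapping DAPI, with only faint cytoplasmic signal. Cells carrying the other bead size will show weaker nuclear staining and clear cytoplasmic staining, with roughly half of their specific signal outside the nucleus. A much larger proportion of the patient class will therefore be scored as having both nuclear and cytoplasmic XPF.

The beads are taken up into the cytoplasm and retained, and the two sizes can be distinguished under transmitted light. They identify each cell's origin without contributing to the Alexa 488 signal. Paraformaldehyde then cross-links proteins approximately where they were in life, and Triton lets the antibodies reach both compartments.

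Could fixation, permeabilization or non-specific antibody binding create the cytoplasmic staining? To produce a false difference, such an effect would have to act selectively on the patient cells. Here the two lines lie side by side and receive the same fixative, detergent and antibodies. General leakage or background would affect both, and the normal cells show directly how much cytoplasmic signal the procedure generates. Secondary-only coverslips do not test the primary antibody's specificity, but any cross-reacting proteins should be similar in both fibroblast lines. Because the lines also contain similar amounts of XPF, the mutant signal will not be unusually weak relative to that background. A shift of half the protein is far larger than the distortion expected from this routine fixation.

The patient cells' nuclei may still look brighter than their cytoplasm, since the cytoplasmic half is spread over a much larger area. Integrated, background-corrected intensities should give a nuclear share of roughly 50% in patient cells and close to 100% in normal cells, reflecting the real mislocalization of the mutant protein.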